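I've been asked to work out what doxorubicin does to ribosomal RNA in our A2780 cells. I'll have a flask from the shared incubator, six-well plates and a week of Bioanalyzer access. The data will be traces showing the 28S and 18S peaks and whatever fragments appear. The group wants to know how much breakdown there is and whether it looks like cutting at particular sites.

I should run a Mycoplasma PCR on the culture that supplies my RNA before reading any mechanism into the traces. With this drug, clean A2780 cells give diffuse fragments and infected ones give a few discrete bands, by a route nobody has worked out. If I simply chose the neatest traces, I could end up explaining a contaminant and binning the real response.

First, I'll set up 1, 5 and 10 µM doxorubicin for 24, 48 and 72 hours, with untreated wells for every harvest. I'll save material from this same culture for the PCR and run it with positive and negative controls. An old certificate won't tell me what is in the flask now.

Next, I'll extract treated and untreated wells together, carrying some known-intact RNA through alongside. If that RNA or the ladder smears, I have a handling or run fault to fix before repeating. Intact controls with smearing that deepens with exposure will point to the drug, though they can't clear the cells of infection.

For the amount of breakdown, I'll use doses that leave more than 5 ng/µL of RNA. I'll add up all abnormal peak area, diffuse signal included, and divide by the sum of the 28S and 18S areas. Then I'll divide that ratio by the one for untreated cells from the same harvest. I expect it to climb with dose and time.

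I'll also keep parallel wells for cell counts and regrowth without drug. The score can't stand in for death, since doxorubicin kills NIH3T3 fibroblasts without clearly raising it.

Finally, the PCR decides which data I present. If it's negative, I'll use this series, treating the smear as a result and following up any sharp bands that depend on treatment. If it's positive, I'll repeat everything in never-infected cells, or antibiotic-cured ones that retest negative. Either removes the discrete pattern and leaves the diffuse response, and that clean series is what I'll take to the group.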